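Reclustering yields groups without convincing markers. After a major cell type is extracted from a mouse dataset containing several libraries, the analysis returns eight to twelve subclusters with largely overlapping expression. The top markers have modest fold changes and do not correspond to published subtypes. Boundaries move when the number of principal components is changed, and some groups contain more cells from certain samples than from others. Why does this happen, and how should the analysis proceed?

Most likely, a fairly uniform or continuously varying population is being overclustered. Louvain and Leiden will partition cells even without distinct subtypes, producing weak markers and unstable boundaries. The next candidates are library effects and differences in cell quality, either of which could explain the uneven sample contributions.

1. Confirm that variable genes, scaling and PCA were recomputed on the subset, since the original features mainly separate major types. Start with 1,000 to 2,000 genes and 10 to 20 PCs. Leave mitochondrial, ribosomal and sex genes off the variable list, along with Malat1, Gm42418, Cmss1 and Cdk8, which sometimes split cells by library even after ambient RNA correction.

2. Inspect PC loadings and plot UMI counts, mitochondrial fraction, doublet scores, cell cycle and dissociation genes such as Fos and Jun. Remove clearly damaged cells and doublets. Foreign lineage markers spread thinly across one library suggest ambient RNA, which SoupX or CellBender can reduce.

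3. Tabulate clusters by mouse, batch and condition. In the full dataset, also compare libraries within each major cell type. A few unrelated genes shifting the same way in every type, roughly twofold or more, suggest an artifact, so compare clustering with and without them. Keep coherent programs such as an interferon response. Groups that still follow processing batch justify trying Harmony, whereas enrichment repeated across mice of one condition may be biological. If batch and condition coincide, integration cannot distinguish them.

4. Sweep resolution from about 0.1 to 0.8 at several PC counts, and repeat on random 80% subsamples. Keep groups that persist, appear in several mice and have multiple markers with clear differences in detection rate. Merge the rest. Small marker p values are weak evidence, because the same data defined the clusters.

5. Score published subtype signatures directly, or map to a suitable reference. Opposing gradients suggest a continuum, while absent signal may reflect tissue, age or limited depth.

The quickest way to distinguish the causes is to cluster the two or three largest libraries separately. Real structure should recur with the same markers and be independent of quality metrics, library effects should vanish, and arbitrary partitions should change.

If nothing stable emerges, report one population, which is a legitimate result. Describe its variation with gene program scores or consensus NMF, and test conditions by pseudobulk with the mouse as the replicate.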